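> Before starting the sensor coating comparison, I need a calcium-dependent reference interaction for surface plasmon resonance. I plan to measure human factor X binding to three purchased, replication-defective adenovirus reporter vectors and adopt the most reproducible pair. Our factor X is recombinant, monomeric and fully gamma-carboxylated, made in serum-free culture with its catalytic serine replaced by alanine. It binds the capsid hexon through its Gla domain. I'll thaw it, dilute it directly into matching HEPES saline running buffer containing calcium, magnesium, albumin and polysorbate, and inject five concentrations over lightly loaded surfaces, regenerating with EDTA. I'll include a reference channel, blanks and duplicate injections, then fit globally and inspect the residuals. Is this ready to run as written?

Let's see what could give you a reproducible, calcium-dependent response without factor X binding the capsid. Sticking to the sensor matrix could, and EDTA might even reverse it, but that should show on your reference channel. A refractive index step could also track concentration, though matched buffer, reference subtraction and blanks deal with that, and it would lack a real dissociation phase.

Could the active material be something other than intact factor X? With a plasma preparation, I'd wonder about traces of antiviral antibody or other clotting factors. Recombinant protein from serum-free culture removes that source. Aggregates could mimic tight binding through avidity, but yours is monomeric. The catalytic substitution makes self-cleavage after calcium addition implausible, and full carboxylation with calcium and magnesium present should give you a properly folded Gla domain. I don't see a reason for a cleanup step after thawing.

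Then there's the surface. Each virion carries many hexons, so local rebinding could slow the apparent dissociation even at light loading. That would matter more if you were claiming an intrinsic rate constant. You need a repeatable reference, and your concentration series and residuals are a reasonable check on whether it behaves simply enough. I also know that adenovirus types differ in factor X binding, so one vector might respond weakly, but finding that out is part of comparing three.

Finally, could a return to baseline after EDTA conceal damage to the capsids? Chelation releases this interaction by removing the metal it depends on, so I'd expect it to be gentle, and the running buffer restores the calcium. If it did strip or damage particles, you'd see a falling baseline or shrinking duplicate responses, and that pair would lose on the very criterion you're using.

Each alternative I can make specific is either removed by your reagents or visible in measurements you already plan. I'm fairly confident you'll get a usable reference pair, so yes, run it as written.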